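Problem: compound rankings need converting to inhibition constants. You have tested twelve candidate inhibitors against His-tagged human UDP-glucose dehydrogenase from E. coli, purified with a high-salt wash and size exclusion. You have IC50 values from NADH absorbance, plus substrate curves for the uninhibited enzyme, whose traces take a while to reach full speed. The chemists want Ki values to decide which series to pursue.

Bacterially expressed enzyme already holds an inhibitor, UDP-4-keto-xylose, which neither salt, dialysis nor size exclusion removes. It causes the slow start and raises apparent Km, so your uninhibited control is inhibited and the conversion to Ki is unreliable.

Rebind the protein to its affinity resin and run 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until A260 returns to baseline. Elute and dialyze. Check that the lag has vanished and that a boiled, clarified sample shows essentially no nucleotide at 262 nm. Then remeasure both Km and the compounds.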